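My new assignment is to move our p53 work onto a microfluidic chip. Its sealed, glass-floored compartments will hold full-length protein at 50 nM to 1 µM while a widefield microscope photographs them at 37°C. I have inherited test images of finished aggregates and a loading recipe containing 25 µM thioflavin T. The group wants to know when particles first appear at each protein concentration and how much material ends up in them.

The loading recipe needs attention first. The protein will spend its whole incubation with that dye, at a 500-fold excess in the most dilute compartment. As little as 10 µM thioflavin T can impede p53 aggregation, and a chip does not change that chemistry. I could mistake inhibition for a long lag.

First, I will filter the stock, determine its concentration by absorbance and load 1 µM everywhere. That amount normally shows separate p53 aggregates without significantly altering assembly, even when protein and dye are equimolar.

Second, I will verify it on the chip, since this starting value has a narrow basis and no known safe upper limit. At the lowest protein concentration that gives measurable aggregation, I will incubate compartments with 0, 0.5, 1, 5 and 10 µM. I must then bring them to one final dye level without flushing particles away, or staining differences could mask suppression. I will keep the smallest dose that is visible live and gives the same counts, areas and intensities as growth without dye.

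Third, I will tackle widefield noise by averaging roughly 50 frames of 50 ms and locating particles with a bandpass filter. Each particle's corrected intensity will be the sum of (I − B)/B across its pixels, with I the pixel value and B the background.

Fourth, I will follow fixed fields where the aggregates grow, because they would stick in tubing. As a reference, I will use a 30 µL droplet standing clear of the walls in a sealed, humidified glass-bottomed chamber.

Fifth, I will let a pilot run for up to 72 hours, allowing at least a day for 50 nM.

Finally, I will measure the protein left in solution and subtract it from the input before assigning mass to fluorescence. Spots below the solubility limit could be soluble oligomers, so I will analyze them separately from mature aggregates.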